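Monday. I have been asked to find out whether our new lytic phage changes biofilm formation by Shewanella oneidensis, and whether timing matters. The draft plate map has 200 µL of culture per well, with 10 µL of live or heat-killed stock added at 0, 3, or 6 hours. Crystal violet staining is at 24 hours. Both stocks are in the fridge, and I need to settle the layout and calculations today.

What will I divide by? The map offers only heat-killed stock, which can promote biofilm on its own. If both stocks raised staining equally, I would get a ratio of one and miss real stimulation. Nor can I call that shared background, because the cause is unknown and live stock may not carry it.

So the essential change is a third group, given 10 µL of plain medium at every addition time. I will call its blank-corrected mean U, with P for live stock and H for identically diluted heated stock. For each time within each independent run, I will report 100 × (P − U) / U and, separately, 100 × (H − U) / U.

Other labs have had mixed results with heated stock, so I must check H/U here. That is the factor by which the draft design would have divided my fold change.

I will also read OD600 before staining. Early phage addition can lower planktonic density while increasing attachment, so darker wells need not mean that infection failed. If I see them, I will look for dead cells and extracellular DNA under the microscope.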